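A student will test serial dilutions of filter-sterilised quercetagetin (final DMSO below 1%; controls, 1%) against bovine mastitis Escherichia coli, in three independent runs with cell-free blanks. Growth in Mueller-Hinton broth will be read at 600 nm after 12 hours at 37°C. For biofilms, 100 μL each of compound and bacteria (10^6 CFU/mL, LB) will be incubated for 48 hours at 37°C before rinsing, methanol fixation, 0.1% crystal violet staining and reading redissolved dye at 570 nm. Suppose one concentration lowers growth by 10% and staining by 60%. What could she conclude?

Let's imagine she reports an antibiofilm effect that later proves wrong, even though her blanks and controls looked fine. Where could we have been misled?

We might start with DMSO, because the controls contain 1% and the treated wells contain less. For that mismatch to explain staining at 40% of control, the extra solvent would have to increase biofilm two-and-a-half-fold. DMSO can nudge growth and attachment, but E. coli generally tolerates 1% well, so an effect that large is unlikely. If the solvent instead suppresses biofilm slightly, she is underestimating the compound's effect. Matching DMSO throughout would be tidier, but it is unlikely to change the reading.

Next we can look at colour. Quercetagetin is a polyphenol that can oxidise to coloured products, which might inflate the 600 nm reading and hide growth inhibition. Her cell-free blanks at each concentration should account for most of that. In the biofilm assay, soluble material is rinsed away, and any deposit would tend to add staining, so it would not readily explain a loss.

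That leaves the comparison her controls cannot check, which is growth in Mueller-Hinton at 12 hours against biofilm in LB at 48 hours. Could the LB wells simply contain far fewer bacteria? We would need a barely inhibitory concentration in one rich broth to become strongly inhibitory in another. That is possible, but longer incubation usually lets mildly slowed cultures catch up. Reading the biofilm plate at 600 nm before rinsing would check it cheaply.

So she can conclude that, at the same final concentration after allowing for the twofold dilution, quercetagetin reduces this isolate's attached biofilm biomass by about 60% while barely affecting planktonic growth. That supports inhibition of biofilm formation beyond simple growth suppression. Because crystal violet stains both cells and matrix, it does not establish a mechanism, killing or removal of established biofilm.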